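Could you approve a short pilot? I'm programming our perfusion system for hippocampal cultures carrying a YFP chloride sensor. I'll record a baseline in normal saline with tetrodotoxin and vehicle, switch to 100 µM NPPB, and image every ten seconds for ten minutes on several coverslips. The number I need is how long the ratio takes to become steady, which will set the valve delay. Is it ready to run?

Yes, as it turns out, though a trace recorded under a single blocker always makes me ask what else the drug moves. When two linked processes feed one signal, their combined change gets credited to the named target. NPPB, for instance, can push chloride upward, probably because it depolarizes neurons and favours entry by other routes. Someone interpreting that rise might wrongly call it acidification.

This may well happen on your coverslips. But it misleads only when you assign the shift a cause, and you are just timing it. Whatever mixture of channel block, voltage and pH moves the ratio, the valve has to wait until the movement ends.

Run the pilot as written. Expect a plateau after roughly three to four minutes, and set the delay to cover your slowest coverslip.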